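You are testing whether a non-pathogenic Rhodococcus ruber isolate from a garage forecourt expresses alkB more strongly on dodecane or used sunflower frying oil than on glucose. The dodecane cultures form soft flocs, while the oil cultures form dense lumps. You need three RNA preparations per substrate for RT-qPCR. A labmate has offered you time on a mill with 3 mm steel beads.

Question 1. Is the mill a good way to open these cells?

No. The mycolic acid envelope makes force seem necessary, but large steel beads usually yield degraded RNA or nothing, and beating harder does not help. Concentrated lysozyme followed by a silica column gives intact RNA nearly every time. Dose and duration matter, since a short treatment at 2 mg/mL can fail. Whether fine glass or zirconia beads would work is a separate question.

Question 2. How do you get from culture to RNA?

Collect about 10 mg of wet cells and remove all liquid. Wash the oil-grown lumps with 500 µL of 0.1% Tween 80 and then 500 µL of 0.5% NaCl. The dodecane flocs need no wash. Resuspend each pellet in 100 µL of 40 mg/mL lysozyme and hold it at 37 °C for one hour, leaving out SDS, which offers no benefit. Add the column kit's lysis buffer and finish according to its instructions. Do not switch to TRIzol, which is unlikely to give intact RNA after this digestion. Finally, treat with DNase and run controls without reverse transcriptase, because plenty of DNA can carry over.

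Question 3. How do you secure three trustworthy replicates?

Look for roughly 100–500 ng/µL in 50 µL, A260/280 above 1.8 and A260/230 of at least 2.0. The 23S band should be about one and a half times as bright as the 16S band. A smear or a ratio of 1 or less suggests degradation.

Support for the method comes from one laboratory and one kit, so estimate your success rate, p, on each substrate. With independent failures, four cultures give at least three usable preparations with probability p⁴ + 4p³(1 − p), about 95% when p is 0.9. Grow five if p is nearer 0.8. Before trusting small or brief responses, compare against cells stabilized at harvest, since transcripts may shift during digestion.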